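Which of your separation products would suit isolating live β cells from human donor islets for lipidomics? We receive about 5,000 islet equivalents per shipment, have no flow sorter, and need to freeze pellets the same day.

I'd use indirect magnetic selection with an antibody against NTPDase3 (ENTPD3), a well-established surface marker of adult human β cells. I can't confirm a dedicated kit, but a suitable combination is a mouse antibody validated on live cells, Miltenyi anti-mouse IgG MicroBeads, and MS columns with their magnet. Anti-PE beads are the alternative for a PE-conjugated antibody. The marker is best established for flow sorting, so pilot one shipment and expect some δ cell carryover.

Dissociate with Accutase at 37°C for about 10 minutes, pipetting gently, then wash and filter at 40 µm. Label with antibody for 20 to 30 minutes in cold PBS with 2 mM EDTA and 0.5% fatty-acid-free BSA. Wash, add beads for 15 minutes at 4°C, wash again and separate. Allow three to four hours overall. Your 5,000 islet equivalents contain roughly 7 to 8 million cells, but I'd plan on recovering only 0.5 to 1.5 million β cells, so check your facility's minimum input.

If viability is below about 80%, remove dead cells first, since they bind beads nonspecifically. For poor purity, add a second column pass, and handpick the islets beforehand if there is much exocrine tissue. If bound beads interfere with your analysis, depleting non-β cells leaves yours unlabeled, though usually less pure. I wouldn't substitute CD49a, which is mainly validated for stem-cell-derived β cells.

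Before freezing, count the cells and fix a small aliquot for insulin, glucagon and somatostatin staining, which gives you purity by microscopy. Wash the rest twice in cold protein-free PBS and once quickly in 150 mM ammonium acetate, remove the liquid, snap-freeze, and store at −80°C.

Freeze some unsorted cells from each donor too, and run a cell-free blank through the beads and column. That blank lets the facility recognize detergent and plastic contaminants that could otherwise be mistaken for sample lipids.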